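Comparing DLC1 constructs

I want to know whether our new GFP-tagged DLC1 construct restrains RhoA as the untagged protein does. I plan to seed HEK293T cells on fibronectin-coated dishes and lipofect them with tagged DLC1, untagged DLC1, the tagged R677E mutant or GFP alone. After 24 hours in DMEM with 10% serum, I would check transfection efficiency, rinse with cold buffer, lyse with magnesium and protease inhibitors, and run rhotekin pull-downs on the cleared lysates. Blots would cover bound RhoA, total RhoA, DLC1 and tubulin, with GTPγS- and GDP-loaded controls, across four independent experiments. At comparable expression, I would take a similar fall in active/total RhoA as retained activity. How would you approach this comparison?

DLC1 accelerates GTP hydrolysis by RhoA, so a functional construct should reduce the RhoA captured by rhotekin. This requires enough starting activity for a fall to be visible. Fibronectin and 10% serum should provide it, and the GFP-only sample establishes that baseline. The nucleotide-loaded controls separately show whether the beads distinguish active from inactive RhoA.

Untransfected cells could dilute the effect because the pull-down averages endogenous RhoA across the dish. However, HEK293T cells usually transfect efficiently, and efficiency is already being checked. The DLC1 blot allows tagged and untagged expression to be compared with the same antibody, and should reveal substantial cleavage of the fusion. Strong DLC1 expression can round or detach cells, but harvesting at 24 hours limits that risk.

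Hydrolysis after lysis is another possibility, particularly with an overexpressed GAP present. Magnesium stabilizes nucleotide binding but does not stop hydrolysis. The usual rapid, cold handling slows it considerably, however, and bound rhotekin protects RhoA-GTP. Both active constructs receive the same treatment, so this is not a strong reason to change the assay. R677E disables the catalytic arginine, providing a suitable test of whether any fall depends on GAP activity rather than on the tag or protein burden.

Overexpression could also conceal a modest defect if both constructs drive active RhoA to its minimum. That would undermine a claim of identical potency, and a bulk assay would not establish normal focal adhesion targeting either. The proposed conclusion is narrower, however: the tagged protein retains the ability to restrain RhoA at comparable expression.

I would go ahead as planned. A similar fall with tagged and untagged DLC1, absent or much weaker with R677E, would make me fairly confident that activity is retained under these conditions, with some residual risk that a subtle effect of the tag goes undetected.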